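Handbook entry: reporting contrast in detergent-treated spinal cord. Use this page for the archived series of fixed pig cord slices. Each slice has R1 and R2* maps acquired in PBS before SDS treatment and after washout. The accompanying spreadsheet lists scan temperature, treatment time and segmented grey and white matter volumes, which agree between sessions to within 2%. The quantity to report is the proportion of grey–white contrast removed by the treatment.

1. Read the volume columns first. When clearing swells tissue, dilution also weakens contrast, and another scan after shrinkage in 47.5% thiodiethanol is needed. These slices kept their size, so that reason does not apply.
2. Use the existing PBS pair, because it already matches both buffer and volume.
3. For each rate, subtract grey from white to obtain C, and report 1 − C(treated)/C(untreated), so that each slice serves as its own control.
4. Describe the result as contrast lost through extraction, since treatment can remove iron as well as lipid.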